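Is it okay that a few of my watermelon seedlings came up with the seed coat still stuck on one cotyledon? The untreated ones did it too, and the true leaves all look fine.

Yes, that's fine. Watermelon seedlings often come up wearing the seed coat, and since your untreated ones did it too and the true leaves look normal, there is no reason to blame the treatment.

The coat normally catches on a small peg at the base of the stem and stays underground as the seedling pulls itself free. If the seed is a little shallow, or the mix is loose or dry on top, it gets carried up instead. Seedless triploid varieties are especially prone to this.

You can leave them alone now that the true leaves are out. If a coat is pinching a cotyledon and you want it off, wet it for ten or fifteen minutes, then ease it away while supporting the seedling. Leave any that resist, because a torn cotyledon is worse than a covered tip. A crease or small brown patch underneath is harmless.

Keep these plants in the experiment with the rest. If you plan to infiltrate or sample cotyledons, just use the free one.

Next time, sow about 1.5 to 2 cm deep, with the seed lying flat or its pointed end angled upwards, firm the mix lightly and keep the surface just moist until emergence. A clear lid over the tray helps keep the coats soft, and can come off as soon as the seedlings appear.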